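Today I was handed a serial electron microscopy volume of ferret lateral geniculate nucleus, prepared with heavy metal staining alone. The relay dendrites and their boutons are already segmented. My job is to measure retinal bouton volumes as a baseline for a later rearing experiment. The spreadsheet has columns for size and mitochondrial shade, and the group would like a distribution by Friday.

I could filter for big, pale profiles, but that would not establish their origin. Interneuron dendrites form F2 boutons of similar volume, and their mitochondria are not reliably dark. My baseline could end up mixing two cell types. A size cutoff would also discard small retinal boutons and bias the very thing I am measuring.

I will therefore judge mitochondria over consecutive sections and keep all pale or ambiguous profiles as candidates. Most of my time must go to paging around each one looking for incoming synapses, because a bouton that is both presynaptic and postsynaptic is F2. I will follow the survivors back, rejecting those from dendrites with release sites and accepting those from axons whose mitochondria stay pale. Anything truncated remains unresolved, and I will plot the distribution with and without it.

The evidence for this confusion is thin, comes from mice and varies between labs, so ferret may differ. I will have someone score confirmed interneuron terminals blind, and I will report how many pale candidates proved to be F2.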